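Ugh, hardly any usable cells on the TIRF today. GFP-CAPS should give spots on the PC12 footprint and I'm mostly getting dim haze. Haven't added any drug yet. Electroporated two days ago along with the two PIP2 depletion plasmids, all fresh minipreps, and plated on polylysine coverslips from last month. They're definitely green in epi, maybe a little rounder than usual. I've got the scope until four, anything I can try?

My first bet is poor attachment. Rounder cells on old polylysine can look fine in epi while barely touching the evanescent field.

Check the optics first, since that takes five minutes. Put fluorescent beads or any well-stuck fluorescent cells on, focus at the glass, and increase the angle until the deeper signal disappears. If that's hazy too, clean the objective, re-oil and check the alignment.

Then look at your membrane anchor in TIRF, if it's tagged. A small or missing footprint means attachment, so try the other coverslips and hunt for flat, dim cells in warm buffer. A broad footprint with hazy CAPS suggests either excess cytosolic GFP-CAPS or phosphatase lowering PIP2 before the drug. Spots only in cells with low GFP point to the first, and spots only in cells with little enzyme point to the second. If the anchor is Lyn11-FRB, it might itself be keeping CAPS off the membrane, so try cells with less anchor too. Averaging five to ten frames can bring out faint spots.

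If nothing turns up in 45 minutes, spend the time coating fresh coverslips, since replated cells are unlikely to flatten by four. Use 0.1 mg/ml polylysine, rinse well, add collagen or laminin, and replate spare cells for tomorrow. For the next electroporation, use endotoxin-free DNA, as minipreps can leave cells sickly, halve the enzyme plasmid, and include a dish with GFP-CAPS alone and one with just GFP-CAPS and anchor. If adding the anchor loses the spots, try less of it and check that depletion still works.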